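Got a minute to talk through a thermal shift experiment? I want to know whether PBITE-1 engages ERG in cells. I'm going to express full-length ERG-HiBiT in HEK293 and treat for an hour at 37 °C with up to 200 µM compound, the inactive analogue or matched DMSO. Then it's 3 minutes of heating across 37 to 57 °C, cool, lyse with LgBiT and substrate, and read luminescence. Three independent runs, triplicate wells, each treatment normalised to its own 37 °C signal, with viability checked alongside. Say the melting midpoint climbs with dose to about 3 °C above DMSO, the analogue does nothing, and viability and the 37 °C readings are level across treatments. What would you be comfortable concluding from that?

Let's go through everything that touches ERG, starting with the tag. HiBiT could alter folding or binding, but it is only eleven residues long and is present in every arm. A changed baseline melting point therefore cancels. To mislead us, the tag would have to create a dose-dependent response to PBITE-1 that the analogue lacks, which is unlikely, especially as its large partner, LgBiT, arrives only after heating.

Next come the solvent and compound. DMSO affects membranes and protein stability, but we have matched it. Serum and plastic can soak up compound, which would weaken apparent potency without creating a shift. At 200 µM, PBITE-1 could stress cells or change ERG's contacts with DNA and partner proteins. The short exposure, level viability, unchanged starting signal and inactive analogue all argue against general stress. A specific indirect effect remains possible, as in any cellular thermal shift, though binding is the simpler explanation.

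Then we heat, cool and add detergent, LgBiT and substrate. Heat can make membranes leakier, so we shouldn't read the dose response as a precise measure of entry at 37 °C. Carried-over compound could also inhibit the luciferase or absorb its light. But all wells are read after cooling, so that would scale the whole curve and divide out on normalisation. Our level 37 °C readings show there is little to divide out anyway.

We can comfortably conclude that PBITE-1 stabilises full-length ERG-HiBiT in HEK293 cells in a dose-dependent, structure-dependent way, and that a reproducible 3 °C shift is good evidence of cellular target engagement. We should report the concentrations needed. The shift doesn't give us an affinity, selectivity over other ETS proteins or evidence that ERG's function is inhibited.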